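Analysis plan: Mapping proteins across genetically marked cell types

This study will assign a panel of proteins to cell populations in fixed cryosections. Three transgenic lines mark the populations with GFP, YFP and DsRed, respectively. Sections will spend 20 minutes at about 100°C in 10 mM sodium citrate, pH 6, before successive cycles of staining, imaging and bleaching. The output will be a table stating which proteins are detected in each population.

Channel eligibility will be decided first. Treating all channels as empty after heating could produce entirely false entries, because GFP may be quenched while YFP and DsRed persist through both retrieval and borohydride. This behaviour is inconsistent across laboratories and rests on qualitative observations in larval retina. Each line will therefore be imaged unstained, before and after our full treatment, at the planned exposures and against treated non-transgenic siblings.

Any reporter remaining above background will keep its channel throughout as a cell marker. Persistent YFP excludes 488 dyes, and persistent DsRed excludes 555 dyes. Displaced targets will move to far-red. Fully quenched channels may be reused, with anti-GFP applied last because its signal can be hard to remove.

Weak targets will be stained first. We will verify each dye's inactivation by imaging between cycles and align the cycles on DAPI.

A marked population will be scored positive only when its signal is free of reporter overlap and absent from same-line sections lacking primary. Measurements sharing a channel with residual reporter will be entered as undetermined.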